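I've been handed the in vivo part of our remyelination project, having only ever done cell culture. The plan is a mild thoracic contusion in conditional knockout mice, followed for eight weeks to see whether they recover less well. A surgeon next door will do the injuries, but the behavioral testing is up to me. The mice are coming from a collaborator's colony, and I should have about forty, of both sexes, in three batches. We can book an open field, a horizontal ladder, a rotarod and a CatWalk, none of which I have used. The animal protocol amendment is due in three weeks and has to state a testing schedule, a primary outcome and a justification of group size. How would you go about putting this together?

I'd make the open-field Basso Mouse Scale (BMS) primary, comparing recovery against Cre-negative littermates in a mixed model including sex and batch. Score at baseline, days 1, 3 and 7, then weekly, using two blinded observers for four minutes. Arrange training now.

Mild injuries can plateau near the top of the scale, so add the BMS subscore, ladder errors and CatWalk as secondary outcomes. Train on both devices for a week, then test at baseline and weeks 4 and 8. Check the colony's background strain before choosing CatWalk measures, and add paw support patterns if baseline stepping is already irregular, which may mask a mild deficit. Skip the less specific rotarod.

Twenty per genotype leaves about seventeen after losses, giving 80% power at two-sided 5% significance for one standard deviation, roughly 1 to 1.5 BMS points. Check that against the surgeon's data.

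Balance genotype and sex within batches, and if deletion requires tamoxifen, give it to controls too.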